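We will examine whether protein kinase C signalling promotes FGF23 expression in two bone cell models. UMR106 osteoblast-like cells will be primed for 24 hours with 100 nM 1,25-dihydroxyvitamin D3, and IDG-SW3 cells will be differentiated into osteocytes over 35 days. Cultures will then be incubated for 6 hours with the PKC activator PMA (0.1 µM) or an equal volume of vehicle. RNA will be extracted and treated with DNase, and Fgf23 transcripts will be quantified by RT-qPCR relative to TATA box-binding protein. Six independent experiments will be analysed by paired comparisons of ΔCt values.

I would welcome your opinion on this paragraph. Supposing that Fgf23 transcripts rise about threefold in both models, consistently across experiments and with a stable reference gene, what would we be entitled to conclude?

Your assay responds to Fgf23 template relative to Tbp. With DNase treatment and a stable reference, a consistent shift of about 1.6 cycles is hard to explain by genomic DNA or loading. Priming and differentiation should bring the transcript into a measurable range, and both are shared with the vehicle cultures, so an inactive treatment would give a ratio near one.

The main question is whether you could see the same rise without PKC. PMA also binds other C1-domain proteins, including RasGRPs, chimaerins and Munc13. One of these would have to carry most of the response in both models. That is possible, but 0.1 µM is a conventional dose, and PKC is much the likeliest mediator in bone cells. Prolonged PMA also depletes PKC, but a six-hour transcript response should mainly reflect the preceding activation.

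You can conclude that PMA raises Fgf23 mRNA about threefold in primed UMR106 cells and differentiated IDG-SW3 cells, supporting a stimulatory role for PKC signalling. The paragraph is sound for that purpose. Blocking the rise with a PKC inhibitor would let you call it PKC-dependent, while claims about transcription rate or secreted FGF23 would need their own measurements.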